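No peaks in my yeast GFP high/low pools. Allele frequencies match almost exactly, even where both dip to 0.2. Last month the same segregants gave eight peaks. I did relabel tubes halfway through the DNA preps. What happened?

Most likely you sequenced the same pool twice, or mixed high and low, during relabelling. Shared dips to 0.2 could be real QTL from one tail, or skew present before sorting.

1. Compare the dips with last month's peaks. Matching positions, with directions all fitting one tail, indicate a duplicated pool. You can still map that against unsorted data.
2. If the dips appeared in both of last month's pools, they are background skew, which suggests mixed preps or a failed sort.
3. Check the sample sheet and input filenames, since a duplicated file needs only reanalysis.
4. Regrow any saved pools and measure GFP. If they differ, extract fresh DNA. If they don't, or none remain, sort again and check purity immediately.

Next time, prelabel lids and sides, and freeze backup cells.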